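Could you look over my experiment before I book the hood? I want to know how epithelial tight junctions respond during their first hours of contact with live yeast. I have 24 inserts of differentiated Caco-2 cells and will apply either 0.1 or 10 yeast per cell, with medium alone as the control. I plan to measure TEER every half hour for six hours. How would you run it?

Make dye passage your main measurement. Put Lucifer Yellow (1 mg/mL) in the upper chamber at inoculation, and measure lower-chamber fluorescence, F, immediately and every hour for seven hours or longer. Calculate 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Values consistently over 100 indicate leakage, though an early null result settles nothing.

Your planned window is just when live yeast lift TEER nonspecifically, perhaps by piling up on the monolayer, and that can conceal opening junctions. Save the electrodes for checking inserts beforehand and for testing cell-free supernatants.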